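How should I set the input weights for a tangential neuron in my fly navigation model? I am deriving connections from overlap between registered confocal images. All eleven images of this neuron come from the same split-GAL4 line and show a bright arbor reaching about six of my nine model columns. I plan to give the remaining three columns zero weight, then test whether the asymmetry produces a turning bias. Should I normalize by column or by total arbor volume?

Verify those zeros before normalizing, because they could create your turning bias. A driver line can apparently shorten its neurons, and eleven bright examples would share that defect. How often this happens is unknown.

Check whether familiar cell types are shorter in this line than in others. Then find your neuron by soma and tract in an independent driver or an electron microscopy volume from another genotype, and use the extent found there. Until then, run both six-column and nine-column versions. A bias appearing only with six columns remains provisional.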